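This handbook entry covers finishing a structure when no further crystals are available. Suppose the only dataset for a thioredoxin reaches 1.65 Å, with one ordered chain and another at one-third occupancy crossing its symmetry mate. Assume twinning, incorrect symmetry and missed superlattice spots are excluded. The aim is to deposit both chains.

1. Triple a clash-free axis, since the measured cell superimposes weak densities. Our bet is that building will go faster.
2. Include three translated ordered chains and one overlapping chain, fully occupied.
3. For a tripled a, reindex as (3h, k, l). Flag every reflection, preserving existing free-R assignments, so REFMAC5 fills the missing two-thirds from the model and separates the densities.
4. Rebuild and validate extensively, because filling adds no experimental information.
5. Collapse, restore 0.33 occupancy to the overlapping chain, and refine against the original data. Judge and deposit that model.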